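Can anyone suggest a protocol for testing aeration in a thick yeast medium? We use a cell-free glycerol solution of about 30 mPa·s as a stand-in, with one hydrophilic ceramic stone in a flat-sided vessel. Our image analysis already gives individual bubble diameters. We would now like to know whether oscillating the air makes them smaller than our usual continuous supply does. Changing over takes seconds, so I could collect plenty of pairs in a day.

Each diameter you measure reflects the pore that released the bubble, including any liquid inside it. Oscillation probably sucks liquid into the pores during reverse pulses, and a viscous, wetting liquid lingers there. Continuous flow afterward may give bubbles some 25–45% smaller, for half an hour or even until the stone is dried. Back-to-back pairs could thus lose about half the real difference, so collect every control first.

1. Fit a clean, dry stone and set up on continuous air. Isolate the vessel whenever you adjust the oscillator.
2. Wait for size to level off, then take all control images. Spread them over as much time as you will spend oscillating. Call their number-mean diameter S.
3. Turn on oscillation, match the average flow leaving the vessel, and wait for size to level off again. Take all the images for its mean, O.
4. If you can, go back to continuous air and sample for well beyond thirty minutes. Label each mean, P, with the elapsed time. Never merge these with S or use them to adjust for drift.
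5. Calculate the reduction as 1 − O/S and the carryover as 1 − P/S. Project the control trend forward and check that S − O is clearly larger than that drift.
6. Overlay the histograms. Carryover tends to resemble a mixture of the two modes. Recovery requires both mean and distribution to return within the control scatter, so a plateau is insufficient.
7. For an independent repeat, empty, wash and dry the vessel and stone, then verify that S returns. Images from one fill are repeated measurements of one run.

Support for this effect is thin and comes from ionic liquids in sealed equipment, which may exaggerate it. Viscosity alone won't predict yours. If you can refill, run continuous air throughout as a time control. Use alternating pairs only after showing that your carryover is negligible.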